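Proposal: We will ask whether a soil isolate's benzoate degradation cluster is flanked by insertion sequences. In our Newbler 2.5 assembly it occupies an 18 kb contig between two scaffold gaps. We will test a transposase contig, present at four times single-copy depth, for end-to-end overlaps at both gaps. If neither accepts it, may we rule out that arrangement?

Review: Your negative would rest on one pass-or-fail criterion, and those systematically miss atypical positives. Sorting mutated B cells by the marker GL7, for instance, misses a population that has probably lost it while maturing.

Your atypical positive is a contig collapsed from about four loci. Its tips often belong to just one, so it could fail beside your cluster despite being there, and you would overlook a possible transposon.

Please accept correctly oriented local overlaps above 95% identity that extend into the gaps, even where the repeat's tip mismatches. See whether that tip matches another gap's flank. Then trim it, keep the unique flank's bases, and count each overlap once when reconstructing the junctions.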